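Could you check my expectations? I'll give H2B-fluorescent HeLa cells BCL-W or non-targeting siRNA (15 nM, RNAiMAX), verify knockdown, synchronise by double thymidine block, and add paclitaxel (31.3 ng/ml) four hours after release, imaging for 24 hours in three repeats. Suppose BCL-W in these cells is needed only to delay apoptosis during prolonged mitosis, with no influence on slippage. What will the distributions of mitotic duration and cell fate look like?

If this experiment misled me despite good knockdown and a normal-looking control, I would suspect toxicity peculiar to the BCL-W siRNA, which the non-targeting sequence cannot reveal. But your premise excludes a need for BCL-W outside prolonged mitosis, and both groups share the lipid and thymidine treatments. An off-target effect would have to advance mitotic death by hours or weaken the checkpoint. At 15 nM, that is possible but not my expectation, and interphase death or failed mitotic entry would often betray it. A drug-free knockdown well would check it cheaply.

I also wonder whether fate could appear unchanged. Death and slippage compete, so faster death reduces observed slippage without altering its machinery. However, HeLa cells arrested by about 37 nM paclitaxel already tend to die in mitosis, leaving limited room for that fraction to rise.

I therefore expect similar mitotic entry, followed by a duration distribution shifted towards shorter times in knockdown cells, with earlier deaths and a thinner long tail. Mitotic death should dominate both groups and become somewhat more frequent after knockdown, with fewer cells exiting or still arrested at the end. Any remaining slippage will be weighted towards early events, because later ones are pre-empted by death.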